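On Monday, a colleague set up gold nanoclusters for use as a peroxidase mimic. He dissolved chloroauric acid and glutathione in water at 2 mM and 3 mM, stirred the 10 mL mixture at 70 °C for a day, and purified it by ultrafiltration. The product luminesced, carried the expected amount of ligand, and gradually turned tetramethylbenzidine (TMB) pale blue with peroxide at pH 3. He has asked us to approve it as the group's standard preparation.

His checks show that he made clusters, but they do not show that he made good catalysts. With no base added, the flask began at roughly pH 2. The same ingredients heated from pH 10 yield clusters of comparable size and ligand content that work on the order of thirty times faster. Luminescence is no guide to that difference.

Before approval, he should repeat the preparation with 140 µL of 1 M NaOH included in the 10 mL. It goes in after the glutathione, and the meter should read about 10 before the flask enters the bath. Heating and purification can stay as they were. His acidic assay buffer was correct and should also stay, as moving it toward neutral would suppress the signal.

He should then run Monday's material beside the new product, matched for gold, in TMB with 1 M peroxide. The figure to report is the early linear rise at 652 nm minus the blank's. Independent confirmation of the effect is scarce, so those rates should decide which recipe we adopt.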